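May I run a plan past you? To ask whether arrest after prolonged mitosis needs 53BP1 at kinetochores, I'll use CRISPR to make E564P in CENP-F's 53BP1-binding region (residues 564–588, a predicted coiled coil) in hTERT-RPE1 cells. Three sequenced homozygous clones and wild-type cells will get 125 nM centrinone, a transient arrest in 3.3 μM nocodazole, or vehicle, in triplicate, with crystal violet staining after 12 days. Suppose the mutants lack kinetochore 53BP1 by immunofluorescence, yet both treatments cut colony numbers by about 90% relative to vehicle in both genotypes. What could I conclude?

The mutants could differ from wild type in more than 53BP1 recruitment, because proline can disrupt a coiled coil. However, residue 564 lies far from CENP-F's C-terminal kinetochore-targeting region and its terminal microtubule-binding regions. To mislead, collateral damage would have to eliminate cells that had escaped arrest, reproducing the wild-type loss under two different treatments in three clones. That is unlikely, and normalising to each clone's vehicle control largely removes baseline growth differences.

Colony loss could also reflect toxicity that hides an escape from arrest in the mutants. Nocodazole may contribute some through chromosome missegregation. However, RPE1 cells lacking the 53BP1–USP28–p53 pathway keep proliferating in centrinone at this dose, so a disabled pathway should produce a clear rescue. A 53BP1 knockout alongside would show the size of that rescue directly.

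The supported conclusion is that CENP-F-dependent accumulation of 53BP1 at kinetochores is dispensable for the growth arrest following prolonged mitosis in these cells. This leaves 53BP1 itself free to act elsewhere, most plausibly in the cytosol. Immunofluorescence cannot exclude a trace kinetochore pool, and a 12-day endpoint could miss a small shift in the timing threshold, but neither overturns that reading.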